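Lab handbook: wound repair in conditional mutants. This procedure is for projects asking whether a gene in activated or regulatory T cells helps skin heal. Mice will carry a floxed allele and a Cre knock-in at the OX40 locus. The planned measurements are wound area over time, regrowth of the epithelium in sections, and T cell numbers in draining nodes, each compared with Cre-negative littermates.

Establish where the gene is deleted before wounding any mice. OX40-Cre recombines a Rosa26 reporter in healthy adult epidermis and hair follicles, so slow healing could reflect gene loss in the very cells that cover the wound.

1. Pass Cre through the mother. This is a cheap guard against paternal germline recombination, although epidermal recombination still occurs.

2. Keep pups whose only anomaly is a deleted band from ear or tail. Those samples include epidermis and may give the band with a normal germline.

3. Include a reporter and inspect healthy skin, particularly with a different OX40-Cre line, whose pattern may differ. Do not substitute OX40 staining, because recombined skin can stain negative.

4. Sort keratinocytes, T cells and B cells from unwounded Cre-positive mice and Cre-negative littermates, and measure deleted and intact alleles by quantitative PCR. This is the deciding step, since your allele need not behave like the reporter.

5. Act on the pattern. If B cells or Cre-negative mice show deletion, investigate a germline event. If non-T cells in skin and draining nodes are unrecombined, use intact mice. If deletion is limited to keratinocytes and T cells, go to step 6, because littermate comparisons will mix their contributions.

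6. Try marrow transplantation first. Give irradiated Cre-negative hosts mutant or control marrow, and give mutant hosts wild-type marrow. Wound them after reconstitution. A defect that follows the donor implicates marrow-derived cells, though not specifically T cells, while one that follows the host points to cells that the graft did not replace.

7. If lesions arise spontaneously, cross onto a Rag-deficient background and watch for longer, as onset may be delayed. Continued disease shows that T cells are dispensable but does not identify the cause.

Commit animals to chimeras only after step 4 shows that your allele calls for them.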